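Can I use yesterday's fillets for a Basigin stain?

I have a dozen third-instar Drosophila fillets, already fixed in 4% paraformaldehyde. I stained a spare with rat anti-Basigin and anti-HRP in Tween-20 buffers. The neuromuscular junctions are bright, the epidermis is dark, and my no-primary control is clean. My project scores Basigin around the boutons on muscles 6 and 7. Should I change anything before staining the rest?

Stain the fixed fillets just as you stained the spare. Fixing first causes trouble when the question concerns epidermal Basigin, which can remain invisible beside brilliant junctions. That question calls for 15 minutes of primary antibody on live tissue before fixation. You are scoring neuromuscular boutons, where Basigin stains well after fixation, so your preparations are suitable. Keep using Tween-20, since this rat antibody is reported to need it instead of Triton X-100. Image the batch at constant settings, and draw no conclusions from the dark epidermis.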